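A galactose unit pressed against a protein can be blank on an NMR contact map. Its signal becomes too broad to measure, probably because the sugar keeps switching between free and bound states, and the map favours units whose signals stay sharp.

Poisoned kidney cells on a chip can also go unnoticed, dying without releasing more of the marker KIM-1, possibly because its shedding is impaired. In both cases, a true event fails a further requirement for being seen.

**Exercise.**

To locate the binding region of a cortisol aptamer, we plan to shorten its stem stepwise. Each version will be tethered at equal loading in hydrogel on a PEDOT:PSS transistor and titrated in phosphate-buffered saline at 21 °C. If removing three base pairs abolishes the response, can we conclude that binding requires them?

**Solution.** This map, too, is drawn from missing signals, which can reflect failure of either the event or its reporting. Cortisol is uncharged, so the equivalent of a sharp line or a shed marker is probably DNA refolding. A shortened strand might bind with little movement, and dispensable bases would be labelled essential.

Such aptamers can bind silently at one temperature and signal in opposite directions above and below it, and the pattern varies with sequence. Titrate every version at 18, 21, 25, 30, 35 and 37 °C, keeping the sign of each response. Test silent versions by titration calorimetry before calling them nonbinders, and calibrate any that you keep at the temperature where it will be used.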